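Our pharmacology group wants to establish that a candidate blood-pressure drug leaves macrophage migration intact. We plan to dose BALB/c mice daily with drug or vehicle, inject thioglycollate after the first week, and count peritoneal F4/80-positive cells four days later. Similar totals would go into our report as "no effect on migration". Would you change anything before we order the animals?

Your only readout is a late total after a powerful irritant, which measures accumulation. In HO-1+/− mice on C57BL/6J, that total is normal although the macrophages migrate less in transwells. Whether a drug effect in BALB/c mice can hide the same way is unproven, so use the procedure for that line as your starting point.

Elicit with 1 mL of 4% thioglycollate. On day 4, inject half of each dosing group intraperitoneally with 1.25 µg LPS in 250 µL and half with PBS. Count lavaged F4/80-positive cells four hours afterward. Confirm that LPS lowers the count in your vehicle mice, then test whether the decrease differs under the drug.

A drug could change LPS responsiveness without changing movement, so check motility separately, whichever way the counts go. Take adherence-purified macrophages from animals given no LPS and load 100,000 live cells per 5 µm insert in serum-free medium with 0.5% BSA. Count the underside after 18 hours, with and without 10 ng/mL MCP-1 below. Write "no effect on migration" only if these comparisons support it.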